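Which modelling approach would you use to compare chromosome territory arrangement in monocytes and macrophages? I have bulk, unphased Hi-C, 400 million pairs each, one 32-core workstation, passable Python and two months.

I would use population modelling with a coarse diploid polymer, specifically IGM at about 1 Mb resolution. Territories vary greatly between cells, so a consensus structure would mislead, and roughly 6,000 beads should be manageable on your workstation. It accepts unphased data, although it cannot tell you which homologue is maternal or paternal.

Spend the first week processing both samples identically, matching depth and comparing observed over expected trans contacts for each chromosome pair. Check their cis/trans ratios too, because random ligation can masquerade as intermingling.

Then time a pilot of 50 structures and aim for 500 to 1,000 per cell type, with two independent runs each. Drop to 2 Mb if it is too slow. Keep rare trans contacts, which collectively position chromosomes. A trans probability cutoff of 0.002 is a starting point for 1,000 structures at 200 kb, but may not transfer. Rebuild one population from its simulated contacts at several cutoffs, and use one that recovers its radial profiles for both samples. Compare radial positions, neighbour frequencies and territory overlap, checking that chromosome 19 lies further inside than 18.

Nuclear shape is the main trap, since monocyte nuclei are often kidney-shaped and adherent macrophage nuclei tend to be larger and flatter. Run both datasets in an identical envelope, then in ellipsoids sized from DAPI images, to see which differences depend on geometry. Without biological replicates, splitting reads only estimates technical noise.

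OpenMiChroM is a good alternative if you get a GPU and want dynamics. If modelling stalls by week four, the trans contact comparison plus chromosome painting of two or three pairs still addresses your question.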